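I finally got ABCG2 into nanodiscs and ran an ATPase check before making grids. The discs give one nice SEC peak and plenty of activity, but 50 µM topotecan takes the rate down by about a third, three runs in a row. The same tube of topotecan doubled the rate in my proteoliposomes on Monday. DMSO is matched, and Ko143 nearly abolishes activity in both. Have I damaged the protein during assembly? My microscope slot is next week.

Probably not. Topotecan can stimulate healthy ABCG2 in liposomes yet slow it in nanodiscs. A single SEC peak and strong, Ko143-sensitive activity suggest properly folded ABCG2, so keep your microscope slot.

ABCG2 in nanodiscs can have a much higher basal rate than in liposomes. If the empty transporter already cycles faster than the topotecan-bound one, adding drug lowers the rate. Hydrolysis requires the transporter to close, and bulky topotecan probably slows that step. The reproducible response also suggests that topotecan still binds.

I would consider these explanations, in order:

- The disc environment has raised basal turnover, which needs no fix. Compare rates per mg of ABCG2, excluding scaffold protein and counting only liposomal transporters whose ATP sites face outwards. A basal disc rate near or above the stimulated liposome rate supports this.
- The concentration response has shifted, putting 50 µM on the falling side of a bell-shaped curve. Titrate about 0.1 to 100 µM in both preparations, with topotecan blanks. Stimulation at lower doses points to this, whereas a smooth fall to a plateau fits the first explanation.
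- The lipids differ, particularly cholesterol, which strongly affects ABCG2. If your recipes differ, match the liposome mixture in the next assembly, but I would not remake this batch for that alone.

The titration takes an afternoon and is the only extra experiment I would do before freezing. Include wells with 50 µM estrone-3-sulfate, a smaller substrate that can still stimulate in discs. A rise is good evidence that coupling is intact, though the response may depend on your lipids, so a flat result alone would not mean damage.

For a topotecan complex, choose a concentration on the plateau, probably around 100 µM, and incubate for 10 to 15 minutes. Use fresh SEC peak fractions, starting near 1 mg/mL, and freeze some apo grids alongside to help assign ligand density. Add the drug after SEC so that it does not wash out.

If you plan to add ATP, keep the interval before plunging short, because active protein at grid concentrations can consume it within minutes. Should screening show aggregates or broken particles, repeat SEC first, and reassemble from fresh protein only if they persist.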